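Turn a fungal gene off, see little change, and you might hastily call it unimportant. But a strain rebuilt to carry an off switch can be impaired with the gene still on, possibly because natural regulation is lost. Comparison with the unmodified parent, and with a strain whose gene is restored under its own promoter, exposes the full defect.

Pharmacologists risk the same misreading when they inject rats with vancomycin as a control for feeding it, expecting to spare gut bacteria. Repeated injections also depress bacteria-related blood chemicals, possibly because some drug arrives through bile. In both fields, a control that has travelled partway makes the remaining distance look short.

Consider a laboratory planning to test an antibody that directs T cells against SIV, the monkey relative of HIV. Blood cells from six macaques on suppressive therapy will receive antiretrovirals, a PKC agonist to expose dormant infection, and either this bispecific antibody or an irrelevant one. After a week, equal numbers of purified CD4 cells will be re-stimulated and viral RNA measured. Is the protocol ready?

Once again, the sole benchmark has undergone a substantial intervention. Anything that intervention achieves is silently deducted from the treatment's score. The agonist corresponds to the genetic switch or the injected antibiotic, and nothing corresponds to the untouched parent. Should it quieten the cells' second response, a useful antibody might be shelved.

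In human cells, PKC agonist pretreatment alone does reduce re-stimulated HIV RNA in some donors, possibly by depleting or desensitising the cells that respond. The evidence is slight, and macaques need their own check. The laboratory should therefore add replicate vehicle and agonist-only cultures for every animal, deciding in advance what drop exceeds ordinary variation. It should then report the antibody comparison for all animals, together and grouped by that drop, without counting a null in an affected animal as proof that the antibody cannot kill.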